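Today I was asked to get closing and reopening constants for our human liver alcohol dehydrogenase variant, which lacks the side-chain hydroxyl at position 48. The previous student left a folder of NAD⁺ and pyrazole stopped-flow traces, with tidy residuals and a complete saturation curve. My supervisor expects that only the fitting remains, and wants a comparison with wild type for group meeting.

What sets the top of that curve? The missing hydroxyl belongs to the proton relay, and pyrazole has to deprotonate once bound. If that first-order step is now slow, I would get equally tidy saturation with closure untouched. Refitting won't tell me which happened.

My handle is that closure, if it comes before trapping, must have identical constants whichever trap follows. So I need caprate, which arrives ionized, and trifluoroethanol, which loses a proton but makes no adduct. I'll record tryptophan quenching with all three traps and both proteins, covering 0.05–1 mM NAD⁺ at several trap concentrations, then compare limiting rates.

If only pyrazole is badly slowed, I'll follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A matching rate that climbs with pH would implicate deprotonation.

The constants will come from numerically fitting the fastest trap's curves together, with separate fluorescence factors for the enzyme species. They will still depend on the model, so I'll check the implied dissociation constants against steady-state values.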